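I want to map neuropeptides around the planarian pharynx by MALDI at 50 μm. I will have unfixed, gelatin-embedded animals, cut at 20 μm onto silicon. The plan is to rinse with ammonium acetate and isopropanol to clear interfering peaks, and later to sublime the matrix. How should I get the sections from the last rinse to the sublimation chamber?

That gap involves taking liquid out of something porous with very little strength. Whenever this happens by evaporation, curved liquid surfaces tug at the pore walls, however slowly you go. Your unfixed tissue is such a material, and this tension is probably why it cracks both under nitrogen and in a desiccator. Even at 50 μm, you would be mapping a broken pharyngeal region.

Borrow a critical point dryer, which avoids the liquid surface altogether. After 30 s in isopropanol, transfer the section, still wet, into enough isopropanol to cover it in the chamber. Fill slowly with liquid CO₂ and purge for 4 min, or longer if solvent remains. Hold above 1200 psi and 31 °C for 4 min, bleed slowly while warm, and vent. Cracking is minimized, and neuropeptides remain detectable and localized, so you can go straight on to sublimation.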